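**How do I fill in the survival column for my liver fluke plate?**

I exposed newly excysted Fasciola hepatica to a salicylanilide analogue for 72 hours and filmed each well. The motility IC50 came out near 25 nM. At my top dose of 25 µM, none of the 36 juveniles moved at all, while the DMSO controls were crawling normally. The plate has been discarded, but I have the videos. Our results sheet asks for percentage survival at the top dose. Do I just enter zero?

**Best answer:** Enter "not determined", and add "0 of 36 moving at 72 hours". Juvenile flukes can lie completely paralysed yet alive for days, even at a thousand times the motility IC50, which is where your top dose sits. Neither total stillness nor nanomolar potency tells you how many died, and more videos won't help. For now, call your compound a motility inhibitor. To get survival, run a fresh plate and stain it with fluorescein diacetate and propidium iodide after filming. Count green-only flukes as viable and red-only flukes as dead.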